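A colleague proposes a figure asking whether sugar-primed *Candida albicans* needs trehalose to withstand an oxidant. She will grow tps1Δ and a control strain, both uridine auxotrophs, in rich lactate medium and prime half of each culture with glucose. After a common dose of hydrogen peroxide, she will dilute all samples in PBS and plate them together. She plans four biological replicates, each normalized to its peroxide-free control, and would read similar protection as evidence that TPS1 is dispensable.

The plan needs revision before it can support that reading. This mutant, grown on lactate, loses viability in PBS, so its counts will reflect handling as well as peroxide.

Her normalization yields true survival multiplied by a ratio: the fraction of stressed cells that survive dilution over the fraction of unstressed cells that do. There is no assurance that this ratio is one, or that priming leaves it unchanged. Four replicates could agree closely and all be biased.

She should begin by validating the diluent.

1. Collect both strains, primed and unprimed, with and without peroxide.
2. Dilute equal portions into PBS, 1 M sorbitol and fresh medium, and plate after 20 minutes.
3. Express each diluent count relative to its medium count. Read the mutant's deficit against the control's, since cells may divide in medium.
4. Approve a diluent only if it stays close to medium and leaves the mutant no worse off than the control in every treatment. Sorbitol has to meet this standard too, as complete recovery in it has not been shown.

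She should then make three changes together. Dilutions should be in sorbitol, provided it passes. The strains should be matched prototrophs, because trehalose is made from UDP-glucose and uridine auxotrophy might interfere. The mutant, being more sensitive, should receive lower peroxide doses, with primed and unprimed cells compared at the same dose within each strain.

With that combination, an hour in 1% glucose improves the wild type's peroxide survival and reduces the mutant's. With PBS and auxotrophs, trehalose synthesis can seem unnecessary. Which difference explains the disagreement is unknown, so she cannot assume that replacing the buffer alone is enough.

I recommend running the recovery comparison now and making the figure with the revised assay, once its diluent has passed.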